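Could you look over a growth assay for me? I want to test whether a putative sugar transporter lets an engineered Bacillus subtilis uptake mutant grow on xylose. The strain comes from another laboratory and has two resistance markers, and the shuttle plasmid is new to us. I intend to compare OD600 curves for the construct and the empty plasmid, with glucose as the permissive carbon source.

Validate the empty plasmid first. In the prophage-carrying E. coli mutant GR536, empty pBAD30 promotes lysis that unrelated inserts can reduce, mimicking rescue. That is a reason to check your Bacillus pair.

Grow plasmid-free, empty-plasmid and unrelated-insert cells on both sugars without antibiotic, reading about every six minutes. On a linear axis, look for stalls or dips below roughly OD600 0.25. Keep the empty plasmid if the curves match, and otherwise use the unrelated insert. Accept complementation only if your construct beats that control and the plasmid-free host specifically on xylose.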